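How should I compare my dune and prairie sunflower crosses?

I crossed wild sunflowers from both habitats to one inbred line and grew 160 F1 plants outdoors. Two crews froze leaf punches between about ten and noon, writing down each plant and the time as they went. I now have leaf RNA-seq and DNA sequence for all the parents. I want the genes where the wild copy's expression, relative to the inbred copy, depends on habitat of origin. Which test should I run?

Most people would start with a two-group test on the log ratios, trusting that the morning's conditions divide out. They only do so if they scale both alleles equally. Alleles can respond differently to light, warmth and the clock, and an hour or two outdoors can shift ratios at hundreds of genes, possibly more than differ by origin. Evidence on the size of this across species is thin, so measure it in your own data.

1. Before anything else, plot habitat against collection order for each crew. If one habitat was finished before the other began, report the comparison as confounded. Adjustment would be extrapolation, and neither shuffled libraries nor flat trends within habitats can rescue it. Resample, alternating habitats and logging order, time, crew and position. When replanting, use adjacent dune and prairie pairs within randomised blocks.

2. If the habitats were intermixed, call SNPs from the parents and phase them against the inbred. Swap alleles and remap to remove biased reads. Per sample, keep SNPs showing both alleles, at least ten reads and an absolute log2 ratio under two, accepting the loss of extreme true imbalance. Count each assignable read once per gene.

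3. Check for log ratios roughly symmetric around zero, variation beyond counting noise, and closest sibling agreement at shared haplotypes. This tests only the counting.

4. With precision weights, fit log2(wild/inbred) = habitat + block + crew + a cubic in order within each crew. Add design covariates such as source latitude.

5. Report how many genes respond to order next to how many differ by habitat, and compare adjusted with unadjusted habitat effects. Order also tracks field position, so it does not identify a mechanism.

What survives supports cis-regulatory divergence in leaves under those conditions, but does not by itself show adaptation.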